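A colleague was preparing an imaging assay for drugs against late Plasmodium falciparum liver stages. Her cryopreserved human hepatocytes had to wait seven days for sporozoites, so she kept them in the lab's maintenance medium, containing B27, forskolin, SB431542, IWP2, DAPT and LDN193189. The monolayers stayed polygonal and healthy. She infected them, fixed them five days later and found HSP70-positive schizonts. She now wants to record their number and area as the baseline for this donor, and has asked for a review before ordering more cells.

That baseline would probably understate what this donor's cells can support. The cocktail preserves differentiation, but tends to give fewer, smaller schizonts than B27 medium alone, even though three of its ingredients help individually. Neither a healthy monolayer nor a list of useful ingredients predicts how parasites will fare in a mixture. She should choose additives by measuring the parasite.

1. Use serum-free Williams' E plus B27 as the base. It delays the loss of permissiveness by about a week, which removing serum alone does not.

2. Test additives singly. For late stages, start with 0.5 µM IWP2, which improves size, DNA content and MSP1, though not reliably counts. SB431542 at 10 µM mainly improves counts and MSP1, while 5 µM DAPT improves counts and size. Forskolin and LDN193189 offer no clear benefit.

3. Treat from the day after plating, refresh daily and resume after the three-hour inoculation. Returning to conventional serum-containing medium erases the IWP2 benefit.

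4. Most importantly, run any mixture, including her current one, beside both the base and its best single ingredient, with one donor and sporozoite batch. Keep it only if it beats both.

5. Image on days five and seven, because day three is too early for size differences. Score counts, HSP70 area, DAPI and MSP1 separately, and count host nuclei to exclude cell loss. Measure about 100 schizonts per well and compare medians across at least three independent experiments.

6. Check Wnt dependence with 3 µM CHIR99021, which should reduce day-five size without changing counts.

The evidence against the cocktail is modest, coming mainly from day five and one strain, so her own comparison must establish the size of the penalty. Its cause is unresolved, smaller combinations are untested, and direct effects on the parasite remain possible.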